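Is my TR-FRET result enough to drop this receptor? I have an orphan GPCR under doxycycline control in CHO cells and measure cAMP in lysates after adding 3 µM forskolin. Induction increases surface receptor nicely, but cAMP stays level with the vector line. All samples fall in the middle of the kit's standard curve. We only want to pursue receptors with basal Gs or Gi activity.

Keep it for now. Your kit measures the cAMP left after stimulation and inhibition have both acted. A receptor driving Gs and Gi together can leave that amount unchanged, and further induction strengthens both sides. Being mid-curve does not rule this out.

Run a forskolin curve in your CHO cells, then repeat the induction series with none, a submaximal concentration and a high one. Convert the readings to cAMP and divide by the vector line given the same doxycycline and forskolin. An increase without forskolin that becomes a decrease at the top suggests dual coupling.

Most importantly, take away each side separately. Pretreat overnight with pertussis toxin and use submaximal forskolin: an upward shift implicates Gi/o, and an induction-dependent climb above treated vector implicates Gs. Gz escapes this treatment. Then compare Gαs/olf knockouts with parental cells, looking for lost stimulation and emerging suppression. Check that the knockouts still respond adequately to forskolin, and validate both interventions with known constitutive receptors.

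How often cancellation occurs is unknown. Drop the receptor if everything remains flat while those controls respond.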